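A step that clears away background can also clear away one form of the target, leaving a tidy but misleading sample.

My reading today supplied an example. Cells are treated with the crosslinker DSP to hold protein partners together, and their extract is spun to remove debris. At standard doses, most of a fragment of the protein FMRP goes into the discarded pellet, probably tied into large networks. Someone examining only the liquid would never see those complexes.

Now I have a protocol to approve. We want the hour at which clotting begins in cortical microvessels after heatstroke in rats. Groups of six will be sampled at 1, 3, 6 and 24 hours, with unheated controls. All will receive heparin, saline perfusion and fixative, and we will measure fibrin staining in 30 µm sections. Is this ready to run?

This plan also keeps one fraction and draws conclusions about the whole, although physical state decides what gets kept. The perfusion is my clearing spin, and the outflow is my pellet. Any clots not yet anchored could go down the drain, making onset look late. Controls flushed in the same way wouldn't expose that.

The match has a limit. A pellet can be saved and tested, whereas outflow from a whole rat couldn't tell me which clots came from its brain. I need to look in place.

In mouse cerebral malaria, the earliest coagula move and dissolve, and live imaging detects them while perfused sections show little, probably through washout. For heatstroke that is only a suspicion, so I'll request a pilot first. We'll omit heparin, label fibrinogen and record cortical vessels for 15–45 minutes at the earliest times, in heated and control rats, then perfuse and stain those brains. If the sections lack coagula seen alive, we must time onset without perfusion.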